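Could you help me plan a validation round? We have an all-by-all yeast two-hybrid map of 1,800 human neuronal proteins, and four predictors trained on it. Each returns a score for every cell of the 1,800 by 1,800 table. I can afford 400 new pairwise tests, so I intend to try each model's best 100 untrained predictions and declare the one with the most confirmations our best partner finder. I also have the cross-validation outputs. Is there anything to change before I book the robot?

Yes, look at how many of each hundred pair a protein with itself. Homodimers are far more common per pair tested than other interactions, and they will confirm in your new assay. A model could win your contest with them and supply almost no partners.

1. Tally self-pairs in the top lists and cross-validation hits.
2. Strike self-pairs and training pairs from all candidates, and self-interactions from the held-out positives. Rerank, then recalculate precision and area under the precision-recall curve.
3. Compare these rankings with the product of training degrees, within degree groups, to see whether hubs explain the success.
4. Fill your plates from the reranked lists, reserving wells for positive and random reference pairs.
5. If homodimers interest you, give them a separate allocation, with random self-pairs and self-pairs of high-degree proteins as comparators.
6. For each model and pair type, report positives/(positives + negatives) with a confidence interval. List autoactivators and failed tests separately.

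Name your best partner finder using only the tests between different proteins.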